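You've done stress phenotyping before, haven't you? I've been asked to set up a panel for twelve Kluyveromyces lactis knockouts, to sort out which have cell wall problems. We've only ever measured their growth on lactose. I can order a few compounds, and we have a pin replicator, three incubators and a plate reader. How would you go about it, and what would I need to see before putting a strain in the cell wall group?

I haven't done bench work myself, but I'd use spot assays for this. Order Calcofluor white, Congo red, caspofungin, SDS, sorbitol and Zymolyase.

Find doses on the parent first, since S. cerevisiae values don't transfer reliably. In YPD, try roughly 5 to 100 µg/ml Calcofluor, 25 to 400 µg/ml Congo red, 10 to 300 ng/ml caspofungin and 0.005 to 0.05% SDS, then pick two doses that just affect it. Buffer dye plates to pH 6 to 6.5, add compounds to cooled agar, and use them fresh, keeping Calcofluor dark.

Adjust cultures to an OD600 of 0.5, make tenfold dilutions in a 96-well plate and pin them, with the parent on every plate and a known wall mutant, such as an mpk1 deletion, if available. Run drugs at 30°C and plain YPD at 25, 30 and 37°C, all with and without 1 M sorbitol. Photograph on days two to four. In the plate reader, follow Zymolyase lysis of log-phase cells, with no-enzyme controls.

I'd call a wall defect given at least tenfold sensitivity to two different kinds of wall stress, relative to the strain's untreated growth, plus faster lysis, in three independent runs. The two dyes count as one kind, and SDS or heat alone is too nonspecific. Sorbitol rescue can't replace the lysis test, because it also relieves excess turgor from retained glycerol, at least in S. cerevisiae. Label sensitive strains with normal or slow lysis as wall stressed and measure their intracellular glycerol, since they could have either high turgor or a defective, remodelled wall. Follow up strong dye resistance too, which can mean less chitin, and confirm hits by complementation or an independent knockout.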